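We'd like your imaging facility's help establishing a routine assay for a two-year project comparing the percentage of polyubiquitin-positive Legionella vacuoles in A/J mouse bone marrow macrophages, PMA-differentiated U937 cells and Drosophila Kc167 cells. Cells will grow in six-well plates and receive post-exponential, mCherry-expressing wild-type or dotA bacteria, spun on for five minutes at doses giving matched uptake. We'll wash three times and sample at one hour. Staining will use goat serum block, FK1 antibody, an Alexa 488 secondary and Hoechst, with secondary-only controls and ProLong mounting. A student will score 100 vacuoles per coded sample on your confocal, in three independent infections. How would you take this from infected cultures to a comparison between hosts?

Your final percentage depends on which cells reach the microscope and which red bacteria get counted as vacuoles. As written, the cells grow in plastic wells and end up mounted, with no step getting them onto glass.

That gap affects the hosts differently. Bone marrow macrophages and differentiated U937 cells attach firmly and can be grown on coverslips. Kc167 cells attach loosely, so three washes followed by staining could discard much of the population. Seeding on coated coverslips should retain them while letting you wash away most free bacteria.

Once the cells are on glass, what makes the student call a vacuole positive? Its rim must look brighter than the nearby cytosol, which contains polyubiquitin that FK1 also stains. Mouse, human and fly cells need not have similar amounts, so the same coat could be obvious in one and invisible in another. You would record a host difference while the secondary-only slides stayed dark. Results on such masking are mixed between laboratories, and the evidence for Kc167 is especially thin, so test it before changing the preparation.

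I would pilot intact cells from each host, comparing wild-type and dotA vacuoles and their surrounding cytosol at the same unsaturated settings. Clear separation in all three lets you proceed with 100 vacuoles per coded sample. If cytosolic staining hides the wild-type rings, treat that score as uninterpretable and stain vacuoles isolated from postnuclear supernatants of all three hosts, checking that a low-background host scores similarly before and after isolation.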